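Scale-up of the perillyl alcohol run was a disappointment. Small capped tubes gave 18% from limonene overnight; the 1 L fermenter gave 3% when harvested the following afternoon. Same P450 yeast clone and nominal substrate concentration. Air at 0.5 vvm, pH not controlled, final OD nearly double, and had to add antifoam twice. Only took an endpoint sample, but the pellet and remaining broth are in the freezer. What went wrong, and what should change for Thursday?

My best bet is that the air stripped out your limonene. It is volatile and barely soluble in water, and while the capped tubes kept it in, the fermenter passed 30 litres of air through it every hour. Much of it was probably gone within the first few hours.

Before Thursday, thaw the broth and pellet in closed containers, extract each with ethyl acetate plus an internal standard, and run GC-MS. Very little limonene or product supports stripping. Substantial perillaldehyde or perillic acid means the longer, denser culture oxidised your alcohol further, so harvest earlier. Acidify a portion before extraction and derivatise it, or you may miss the acid. Plenty of remaining limonene points to poor activity, perhaps from pH drift, low oxygen or weaker expression, or to substrate trapped in antifoam. Check the broth's pH too.

For Thursday, grow and induce without limonene, then add it in a second phase of about 10% v/v dodecane, which slows evaporation and buffers its toxicity. Cut the air to about 0.1 vvm at that point and use stirring to keep dissolved oxygen above 20 to 30%. Hold the pH at the value in your successful tubes, or around 5.5 to 6 if unknown, and match their induction conditions, since a higher OD needn't mean more active P450. Less air should also mean less antifoam. Avoid adding limonene through silicone tubing, which absorbs it. Try the dodecane in tubes first if you can, because it lowers the available limonene and you may need a higher loading.

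Sample both phases at 0, 2, 4, 8 and 24 hours. Just before dosing, move some fermenter culture into capped tubes and feed them as you did originally. If those give about 18%, the cells are fine and any shortfall lies in the vessel conditions. If the fermenter still lags, use it just to grow the cells, then run the conversion in sealed shake flasks filled to 10 to 20%.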